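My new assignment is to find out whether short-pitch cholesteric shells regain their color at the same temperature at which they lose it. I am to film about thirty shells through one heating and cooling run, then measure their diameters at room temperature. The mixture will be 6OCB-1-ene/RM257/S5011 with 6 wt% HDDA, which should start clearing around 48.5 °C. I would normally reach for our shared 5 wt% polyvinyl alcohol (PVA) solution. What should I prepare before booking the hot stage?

Shells of this mixture in 5 wt% of the usual 87–89% hydrolyzed PVA burst within seconds of cooling from isotropic to cholesteric, while those in 98% or 99+% hydrolyzed PVA stay intact. With the usual grade, my film would look fine all the way up, and I would lose the shells at the very transition I need to follow.

Chain length is no way around this, since hydrolysis decides the outcome at low and high molar mass alike. The cause might be acetate groups leaving the liquid crystal as it reorders and exposing bare patches, or it might be elastic stress from a change in anchoring. My choice is the same in either case.

What do I give up? High hydrolysis largely or entirely suppresses focal conic domains near clearing, but I am not being asked about those. The returning color will have an irregular texture, so I will define recovery as the first reappearance of color without waiting for the original pattern.

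That gives me this order of work.

1. I will make a fresh 5 wt% solution of 98% hydrolyzed PVA, 13–23 kg/mol, in hot water, enough for the inner and outer phases.
2. I will measure the clearing range of my own batch and shift the temperatures below to match it.
3. I will produce the shells in the cholesteric state at about 38.5 °C and anneal them there for about 12 hours.
4. With the camera running, I will heat at 5 °C/min to 43 °C, at 1 °C/min to 45 °C, and at 0.3 °C/min to 50 °C, where the shells should be fully isotropic.
5. I will cool at 3 °C/min to 25 °C, note when each shell regains color, and measure the diameters.

I will dissolve the 98% PVA today and book the stage for the morning after production.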